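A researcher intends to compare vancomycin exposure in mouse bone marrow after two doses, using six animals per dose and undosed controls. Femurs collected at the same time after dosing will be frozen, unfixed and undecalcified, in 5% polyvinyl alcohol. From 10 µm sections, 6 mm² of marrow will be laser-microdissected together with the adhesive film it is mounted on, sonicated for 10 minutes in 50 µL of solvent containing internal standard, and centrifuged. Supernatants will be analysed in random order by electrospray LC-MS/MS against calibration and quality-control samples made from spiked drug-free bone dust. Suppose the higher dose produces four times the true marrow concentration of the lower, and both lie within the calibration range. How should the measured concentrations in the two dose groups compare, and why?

Let's start with amounts. An area of 6 mm² at 10 µm thick is 0.06 µL, or roughly 60 µg of marrow, in an 800-fold excess of solvent. At an illustrative 10 µg/g, we have 0.6 ng of vancomycin, giving about 12 ng/mL, or 8 nM. The higher dose gives about 33 nM. Neither approaches the solubility limit in a suitable water-containing solvent or saturates the electrospray. Diffusion out of so thin a section should take seconds to a minute or so, against ten minutes allowed.

Next we have the film and any polyvinyl alcohol, which the bone-dust standards lack. They could suppress ionisation, but both groups carry the same film area and similar amounts of polymer. Suppression should therefore scale both alike, and the internal standard should correct much of it.

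Could the film capture drug? Proportional loss leaves our ratio intact. To distort it, we need sites that bind tightly enough to fill at tens of nanomolar and remove a fixed amount. Losing 0.2 ng from each sample would turn fourfold into 5.5-fold, for example. But hydrophilic vancomycin has little reason to bind an adhesive that tightly in extraction solvent, so weak, proportional loss is much likelier.

We should therefore measure about four times as much in the higher-dose group, with undosed controls below quantification, because sampled volume, recovery and matrix effects are shared. Absolute concentrations could carry a common bias from calibrating marrow on film against bone dust. Spiking blank marrow on film at two levels would quantify that.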